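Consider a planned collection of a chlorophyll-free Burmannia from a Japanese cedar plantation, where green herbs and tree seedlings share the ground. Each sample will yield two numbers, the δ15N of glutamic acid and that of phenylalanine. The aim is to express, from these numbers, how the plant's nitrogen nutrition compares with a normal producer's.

Let G and P be the local autotrophs' mean values for glutamic acid and phenylalanine. Write the target's values as G + εG and P + εP. The conventional trophic position for a C3 system is then

TP = 1 + [(G + εG) − (P + εP) + 8.4]/7.6.

In C3 autotrophs, G − P is close to −8.4‰, which leaves

TP ≈ 1 + (εG − εP)/7.6.

For a herbivore this works, since mainly glutamic acid rises. In plants sustained entirely by fungi, however, both offsets are roughly 10‰. TP therefore stays near 1, and falls below it when εP is the larger. Equal offsets of any size give the same answer as no offsets.

The information survives only if we solve for each individually:

εG = δ15N(target glutamic acid) − G

εP = δ15N(target phenylalanine) − P.

Obtain G and P from several autotrophs sharing the target's 2 × 2 m plot, and replicate the plots. Analyse uncolonised shoots, as fungus in roots may suppress εP.

Nothing in this algebra identifies the cause of enrichment or the compound transferred. Report both offsets, and treat them as compatible with fungal supply when both plainly exceed the reference scatter.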